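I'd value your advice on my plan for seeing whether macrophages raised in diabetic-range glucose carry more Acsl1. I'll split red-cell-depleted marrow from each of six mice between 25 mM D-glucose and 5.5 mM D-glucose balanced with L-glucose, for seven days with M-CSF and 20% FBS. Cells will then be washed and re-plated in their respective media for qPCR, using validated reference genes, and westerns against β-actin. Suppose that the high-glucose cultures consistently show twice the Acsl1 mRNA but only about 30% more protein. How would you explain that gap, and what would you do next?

My first thought is that twofold mRNA and 1.3-fold protein are quite compatible. Protein abundance also depends on translation and turnover, and it often moves less than its transcript. At steady state, these numbers would mean about 35% less protein per message. A long half-life alone wouldn't explain that, since it delays the response without reducing its final fold change.

If that reading proved wrong despite clean controls, I would look first at re-plating. Lifting, fresh serum and reattachment can change transcription within hours, while the protein still reflects the preceding week. Stable reference genes wouldn't reveal this. Both arms get the same handling, though, so it would have to affect Acsl1 differently between them. That is plausible within a few hours of plating, particularly if the 5.5 mM cultures had run short of glucose, but much less so after a day or two in regularly refreshed medium.

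I would also ask whether the blot compresses the difference. Even actin bands don't show that the Acsl1 signal is linear. Turning twofold into 1.3-fold would take substantial saturation, or an unsubtracted background more than twice the control's specific signal. An overloaded blot can do that, but a properly exposed one should not. Saturated actin alone would mainly hide loading errors.

My working explanation is therefore a real but modest protein increase, with translation or turnover buffering the transcript change, although these measurements don't identify the mechanism. Next I'd run a lysate dilution series with total-protein normalisation, checking whether half a load of high-glucose lysate falls below a full control load, as it should. I'd also compare cells lysed directly on day seven with cells 24 and 48 hours after re-plating, measuring glucose in the spent medium. If the gap persists, I'd measure long-chain acyl-CoA synthetase activity, then use pulse-chase labelling if the mechanism matters.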